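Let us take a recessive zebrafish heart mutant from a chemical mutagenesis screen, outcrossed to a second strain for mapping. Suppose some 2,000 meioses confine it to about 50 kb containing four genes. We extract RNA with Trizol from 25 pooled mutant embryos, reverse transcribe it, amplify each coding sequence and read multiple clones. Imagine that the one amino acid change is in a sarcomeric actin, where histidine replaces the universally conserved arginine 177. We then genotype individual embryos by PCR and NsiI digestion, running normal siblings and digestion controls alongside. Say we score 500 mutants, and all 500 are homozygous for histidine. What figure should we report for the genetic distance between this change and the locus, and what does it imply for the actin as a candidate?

We have scored two meioses in each mutant, so we report no recombinants in 1,000 meioses: an observed distance of 0 cM, with a 95% upper limit of about 0.3 cM. A single recombinant would have given 0.1 cM. The actin is just where the causal gene should be.

We might wonder whether histidine was already present in the mutagenized strain and is merely travelling with the induced mutation. Linkage cannot tell us, since almost any variant within 50 kb would cosegregate this well. But for that explanation to hold, the strain would have to carry a harmless substitution at an otherwise invariant actin residue, while the real lesion lay in the same small interval and altered none of its four protein sequences. That is a considerable coincidence, whereas a damaged sarcomeric actin readily explains a defective heart. We therefore take R177H as very probably the causal mutation, with the mapping supplying the location and the conservation and function singling out the change.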